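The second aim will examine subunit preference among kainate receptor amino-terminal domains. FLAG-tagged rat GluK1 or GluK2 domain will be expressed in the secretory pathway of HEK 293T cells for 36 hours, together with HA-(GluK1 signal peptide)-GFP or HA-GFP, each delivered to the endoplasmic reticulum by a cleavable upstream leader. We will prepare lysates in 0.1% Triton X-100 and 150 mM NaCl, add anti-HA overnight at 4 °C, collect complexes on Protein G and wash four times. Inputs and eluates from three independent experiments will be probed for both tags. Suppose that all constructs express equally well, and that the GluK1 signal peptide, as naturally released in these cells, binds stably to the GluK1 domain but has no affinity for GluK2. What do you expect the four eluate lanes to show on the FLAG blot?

I'll follow the bait from its synthesis. The upstream leader takes it into the endoplasmic reticulum and is removed, leaving HA ahead of the GluK1 peptide. Could that peptide lodge in the membrane or be cut again? Its hydrophobic core is short for a stop-transfer segment, so I expect a useful fraction to reach the lumen, where the FLAG domain is folding. Cleavage at its usual site would remove GFP but leave HA on the peptide, so capture should still work. The partners then have hours of coexpression in which to meet.

Next I wonder whether the flanking HA and GFP create a binding surface that the free peptide lacks. To change the pattern, that surface would have to hold GluK2 through four washes. An exposed hydrophobic stretch could add some stickiness, but nothing here suggests a strong new site, and Triton should reduce weak hydrophobic contacts. HA-GFP tests for binding to the tags, while GluK2 tests for indiscriminate binding by the fusion.

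At lysis, the complex is diluted, then waits overnight and is washed. A transient interaction could disappear here, but this one is stated to be stable, and cold, physiological salt and 0.1% Triton are gentle conditions. Some loss would weaken the band, but it would have to be nearly complete to erase it.

I therefore expect one clear FLAG band, at the size of the amino-terminal domain, in the eluate from FLAG-GluK1 plus HA-(signal peptide)-GFP. GluK1 with HA-GFP, GluK2 with HA-(signal peptide)-GFP and GluK2 with HA-GFP should all be blank or near background. FLAG should be similar across the inputs, and the HA blot should confirm bait recovery. Any band near 50 kDa shared by all four eluates would suggest antibody heavy chain.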